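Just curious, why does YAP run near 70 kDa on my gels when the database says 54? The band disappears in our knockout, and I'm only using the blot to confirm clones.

That's normal for YAP, which usually runs at about 65 to 75 kDa. Since the band disappears in your knockout, you can be confident it's the right protein.

The database value comes from the sequence alone, whereas migration also depends on shape and SDS binding. YAP is acidic, proline-rich and largely disordered, and such proteins tend to run slowly. Phosphorylation can slow it further, and together with splice isoforms may give you a doublet.

Carry on screening with a parental lane and a loading control. For the clones you keep, check the whole membrane for smaller products and sequence the target site. An antibody recognizing a region downstream of the cut is best, because it can catch shortened YAP made by exon skipping or a later start codon.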